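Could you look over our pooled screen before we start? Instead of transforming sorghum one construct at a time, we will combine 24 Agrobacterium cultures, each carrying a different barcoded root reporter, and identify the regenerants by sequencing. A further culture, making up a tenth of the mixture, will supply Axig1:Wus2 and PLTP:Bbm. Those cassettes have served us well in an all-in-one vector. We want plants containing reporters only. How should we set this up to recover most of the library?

Replace that last culture with one carrying PLTP:Wus2 and PLTP:Bbm. Whichever barcode it receives, a reporter-only cell needs WUS protein from a neighbour to stimulate regeneration. Your all-in-one vector only had to supply the cell containing it, which weak Axig1 can manage. Supplying surrounding cells calls for strong Wus2 expression, and PLTP on Bbm alone appears insufficient. You could lose the whole library, however many embryos you infect. Direct evidence for the promoter's role is limited, so first try both vectors with one reporter and count independent, morphogene-free events per embryo.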